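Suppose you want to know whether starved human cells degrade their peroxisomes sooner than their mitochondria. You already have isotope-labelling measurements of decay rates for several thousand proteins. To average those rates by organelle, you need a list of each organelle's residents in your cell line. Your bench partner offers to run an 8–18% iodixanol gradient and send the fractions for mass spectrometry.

Those lists come from splitting a lysate into fractions and asking which proteins rise and fall with known markers. If two organelles travel together, their lists get mixed, and your two average decay rates look falsely alike.

That is the risk with this gradient, which sorts by density. Pelleting also responds to diameter: at equal density, a particle twice as wide sediments four times as fast. This is probably why closely spaced spins can distinguish peroxisomes from mitochondria better, even though every pellet is impure.

So break the cells gently, clear at 200 × g, and collect nine pellets, climbing to 120,000 × g. Measure these and the supernatant together, scale each profile to sum to one, and average decay rates only for confident residents. Watch for peroxisomes resembling endoplasmic reticulum, reticulum resembling plasma membrane, and lysosomes resembling mitochondria.

Will this always win? The evidence covers one human line, and other laboratories' experience varies. Mouse liver peroxisomes band clearly denser than mitochondria when pelleting precedes a denser gradient. Check both markers in your own fractions first.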